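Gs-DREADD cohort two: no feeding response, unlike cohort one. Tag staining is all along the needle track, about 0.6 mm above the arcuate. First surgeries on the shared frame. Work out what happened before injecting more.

My best bet is that I injected too shallow on the shared frame, through a different depth zero (skull versus dura), a misread scale or a slipping holder. Missing the arcuate would explain the absent feeding response.

I'll first find the track tips in serial sections, alongside cohort one. Tips consistently 0.6 mm high mean a depth offset, while misses that also shift front to back suggest head tilt. Tips in the arcuate with staining above mean reflux, so I'd inject at 50 nl/min, wait ten minutes and withdraw slowly.

Before using more virus, I'll check the frame's travel with callipers, level bregma and lambda within 0.05 mm and inject dye in two cadavers. If those still miss, I'll return to the original frame if available, or correct the coordinates and retest.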